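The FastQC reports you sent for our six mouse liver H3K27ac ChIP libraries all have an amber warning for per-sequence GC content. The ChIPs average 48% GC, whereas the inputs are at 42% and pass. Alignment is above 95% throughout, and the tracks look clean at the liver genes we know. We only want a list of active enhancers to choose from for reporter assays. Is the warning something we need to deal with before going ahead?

No, you can go ahead. H3K27ac is abundant at CpG island promoters and other GC-rich regulatory regions, so 48% is a reasonable result of enrichment, while your inputs match the mouse genome at 42%. FastQC warns whenever the distribution departs from a normal curve, and your alignment rates and clean tracks give no reason to suspect contamination. I wouldn't apply GC correction, which could remove real signal.

To get your reporter shortlist:

1. Call peaks against input with MACS2 at q < 0.05, remove ENCODE blacklist regions, and keep those found in most replicates of a condition.
2. Exclude peaks within about 2 kb of an annotated transcription start site, since active promoters carry the mark too.
3. Intersect the rest with public mouse liver ATAC-seq or DNase-seq peaks, and rank by H3K27ac signal. Favour sites bound by HNF4A or CEBPA near genes expressed in liver.
4. Clone about 500 to 1,000 bp centred on the accessible site. This often lies in the dip between two H3K27ac summits, because the factors bind between the acetylated nucleosomes.

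Choose perhaps 10 to 20 candidates, as not every acetylated region drives a reporter, and test them with a minimal promoter alongside a known liver enhancer and an unmarked fragment.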